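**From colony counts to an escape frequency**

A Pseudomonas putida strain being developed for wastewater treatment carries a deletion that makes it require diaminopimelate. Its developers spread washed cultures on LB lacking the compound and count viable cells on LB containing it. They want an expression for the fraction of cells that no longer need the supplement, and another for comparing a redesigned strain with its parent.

A colony records two events: a cell escaped, and it survived plating. With N viable cells, escape frequency f and recovery probability s, the expected count is C = Nfs. Thus C/N estimates fs.

Diaminopimelate cross-links the wall, so marginal escapees may rupture on LB, making s small. Replication cannot remove this factor. A strain comparison estimates (f₁/f₂)(s₁/s₂), so greater fragility can masquerade as rarer escape.

We must therefore try to raise s. Plate the same independent cultures on LB and on agar containing, per litre, 100 g sucrose, 5 mmol magnesium sulfate, 37.5 g brain-heart infusion and 10 g agar. Obtain N from supplemented versions of each. Count until C plateaus, confirming colonies on their original selective medium.

Because s cannot exceed one, the larger C/N is the better basis for containment claims. Report frequencies and ratios with confidence intervals for both media. When C is zero, 3/N bounds fs at 95% confidence.

Support comes from a few E. coli strains, and osmotic rescue is unproven, so measure the gap in P. putida directly.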